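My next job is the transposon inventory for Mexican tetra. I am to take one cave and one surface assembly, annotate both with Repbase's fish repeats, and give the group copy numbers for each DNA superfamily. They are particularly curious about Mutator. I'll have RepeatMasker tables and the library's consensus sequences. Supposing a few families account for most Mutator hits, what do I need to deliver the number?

Most people would start by dropping weak hits, merging fragments and totalling by label. That would tidy my counts while leaving every name exactly as the library supplied it. In zebrafish, Repbase's supposedly autonomous Mutator entries don't match the transposases of Mutator-like elements (MULEs), and my fish library draws on zebrafish. I could hand over thousands of copies with nothing confirming the name.

So my effort goes into the families, largest first. I'll translate each consensus in six frames and see whether it has a catalytic DDE domain closest to trusted MULEs, with hAT, P and others competing. My candidates must stay out of the references. So must my controls, some intact and some decayed known MULEs. If I can't recover those, I can't call a label wrong for lack of a match.

For families with no transposase, I'll first try finding termini shared with a validated family, backed by matching target site duplication length.

Supported families will count as Mutator, clear matches elsewhere will be renamed, and everything else goes in an unconfirmed column. If nothing is supported, I'll tell the group "none confirmed".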